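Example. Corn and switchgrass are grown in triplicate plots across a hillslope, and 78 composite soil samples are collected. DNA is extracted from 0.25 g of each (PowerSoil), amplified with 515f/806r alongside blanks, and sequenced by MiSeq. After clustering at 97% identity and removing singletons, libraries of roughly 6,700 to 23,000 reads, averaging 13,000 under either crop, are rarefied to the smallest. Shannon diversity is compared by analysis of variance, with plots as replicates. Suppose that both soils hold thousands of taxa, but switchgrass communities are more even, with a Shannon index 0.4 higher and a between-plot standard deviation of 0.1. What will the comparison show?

Let's imagine that we got the wrong answer despite clean blanks, and ask which step could have done it. Blanks reveal contamination, but say nothing about the information lost in rarefying. Going from an average of 13,000 reads to 6,700 discards about half our data, and with thousands of taxa present, some rare ones will certainly drop out.

Could that erase a difference of 0.4? Shannon diversity weights taxa by their relative abundance, so it depends mostly on the common and moderately common ones, which 6,700 reads measure well. Random subsampling adds noise of roughly 0.02 per library, well below the between-plot standard deviation of 0.1, and averaging samples within plots reduces it further. Missing the rare tail also biases the index downwards, perhaps by a tenth or a few tenths, but at equal depth most of that bias is shared between crops. The more even switchgrass community may lose slightly more, which would trim the gap. To hide it, the extra loss would have to be around 0.2 or more, which is unlikely. Both crops also start at the same average depth, so neither is favoured by the sequencing effort.

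Next we can ask whether there are enough plots, since the 78 samples are not independent replicates. Even with only three plots per crop, the standard error of the difference is 0.1 times the square root of two thirds, or about 0.08. A gap of 0.4 is nearly five standard errors, giving p of roughly 0.01 on four degrees of freedom. Triplicates at several slope positions would make the test stronger still.

We should therefore expect significantly higher Shannon diversity under switchgrass, by about 0.4 or slightly less. The absolute values will run somewhat low, but rarefying should not change the conclusion.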